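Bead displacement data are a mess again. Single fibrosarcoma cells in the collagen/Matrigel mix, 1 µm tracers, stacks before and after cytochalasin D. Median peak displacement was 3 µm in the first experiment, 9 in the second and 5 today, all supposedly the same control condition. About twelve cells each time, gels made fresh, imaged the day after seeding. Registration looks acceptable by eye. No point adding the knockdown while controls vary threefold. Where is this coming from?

My best bet is variation between gel preparations. Displacement depends on the matrix as much as the cell, and small differences in pH, time on ice and warming rate change collagen's fibre structure and stiffness. Use one lot of each component, neutralise a larger volume with HEPES present, check the pH, and fix the time on ice. Set the dishes on a prewarmed metal block.

Next is incomplete relaxation, which makes displacements look small. Use single-use cytochalasin D aliquots at around 5 to 10 µM, and image until the beads stop moving, often 30 to 60 minutes or more. Sampling could also contribute, since cells can differ severalfold and the peak depends on whether a bead happens to sit near a protrusion. Use mean displacement in a fixed shell around the cell, and aim for 20 to 30 isolated cells, at least 100 µm above the glass and at a fixed time after seeding.

Start with the stacks you have. Plot every cell by day and bootstrap the medians: widely overlapping intervals would mean twelve cells may simply be too few. Check that beads far from the cell show near-zero displacement, because drift or gel shrinkage can pass by eye, and re-register on those beads if they don't.

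Then make three independent gel mixes on one day with one cell suspension, casting two dishes from each. If mixes disagree while duplicates agree, it's the preparation, and reflectance images of cell-free regions will probably differ too. Finish by adding Triton, since further recoil around the cells suggests the cytochalasin hadn't finished. If everything agrees, look to day-to-day cell state and standardise passage, confluence and serum lot.

You needn't wait for identical controls to add the knockdown. Split each gel mix between control and knockdown, image them in the same session, and compare within days across four or five experiments, so that most of the shared variation cancels.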